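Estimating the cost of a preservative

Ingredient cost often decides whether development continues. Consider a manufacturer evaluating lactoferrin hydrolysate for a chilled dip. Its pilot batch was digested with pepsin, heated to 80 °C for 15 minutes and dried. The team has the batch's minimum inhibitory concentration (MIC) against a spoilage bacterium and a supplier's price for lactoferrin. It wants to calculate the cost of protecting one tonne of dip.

Remeasure potency before costing, because heat-stopping pepsin can inflate the MIC around twentyfold. Although the peptide lactoferricin withstands heat, the digest's activity may rest on other components. Split a fresh digest, heat half as before, and stop the remainder by slowly adding 1 M NaOH to a steady pH of 8.0. Equalise pH and salt, then assay both. If heating raises the MIC at least fourfold across independent batches, cost the unheated process. The effect's size is poorly established, so base the final price on a dose confirmed in the dip.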